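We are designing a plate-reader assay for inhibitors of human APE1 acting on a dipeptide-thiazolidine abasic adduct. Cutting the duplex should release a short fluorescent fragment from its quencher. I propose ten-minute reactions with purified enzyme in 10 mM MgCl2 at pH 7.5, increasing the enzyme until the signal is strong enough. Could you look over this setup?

Fluorescence rises whenever the strand breaks, including at contaminating abasic sites. Those could dominate your signal, since APE1 barely cuts the adduct in that buffer, mainly because of the magnesium. Compare it with 0.1 mM MgCl2 at pH 6.8. There, find the enzyme plateau and then read for 40 minutes, as a step after binding probably limits turnover. Check a 3′-labelled version on a gel for a peptide-bearing fragment running more slowly than the abasic product. Once you see it, develop the inhibitor assay in the low-magnesium buffer.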